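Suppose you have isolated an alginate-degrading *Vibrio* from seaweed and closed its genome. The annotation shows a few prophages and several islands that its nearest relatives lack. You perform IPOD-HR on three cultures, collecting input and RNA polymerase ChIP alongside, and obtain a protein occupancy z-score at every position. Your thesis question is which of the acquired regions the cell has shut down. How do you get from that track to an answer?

The decision that matters most is to look below zero as well as above it. We say occupancy, but we measure recovery at an interphase, and certain complexes are recovered poorly. H-NS territory is positive in *E. coli*. In *V. cholerae*, it often appears as sustained negative signal over AT-rich, acquired DNA. Positive domains there are also quiet, but they are richer in GC and in metabolic genes. An enrichment search will thus give you silent regions, and nothing will warn you that a whole class is absent.

Here is the recipe. First, smooth your scores twice, at 256 and 512 base pairs. Second, set a bar at the 90th percentile of the 256 track, or the 75th for loose calls. Seed wherever the 512 track's median clears it over 1,024 base pairs or more, and extend while it does, halting at zero crossings. Third, turn the scores upside down, reset the bar, and do it again. Store the two sets apart.

Fourth, and please underline this, go back to IPOD over input, before polymerase was subtracted. A true negative domain is already depleted there. A highly expressed operon may dip only because of the subtraction.

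Fifth, insist on little polymerase, consistent cultures and enough uniquely mapped input. A repeat you cannot map tells you nothing.

Sixth, with no composition filter yet applied, test each set for AT content, mobile elements and known binding sites against randomly placed domains of equal lengths. Check which way any established silent island points.

I would bet on the negative set for H-NS, but retain both. The precedent depends mostly on cross-strain ChIP-seq overlap, and its mechanism is unsettled. If you can delete *hns*, inspect each wild-type interval for increased polymerase and transcripts. Perhaps only some will wake up, and troughs caused by H-NS should become shallower.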